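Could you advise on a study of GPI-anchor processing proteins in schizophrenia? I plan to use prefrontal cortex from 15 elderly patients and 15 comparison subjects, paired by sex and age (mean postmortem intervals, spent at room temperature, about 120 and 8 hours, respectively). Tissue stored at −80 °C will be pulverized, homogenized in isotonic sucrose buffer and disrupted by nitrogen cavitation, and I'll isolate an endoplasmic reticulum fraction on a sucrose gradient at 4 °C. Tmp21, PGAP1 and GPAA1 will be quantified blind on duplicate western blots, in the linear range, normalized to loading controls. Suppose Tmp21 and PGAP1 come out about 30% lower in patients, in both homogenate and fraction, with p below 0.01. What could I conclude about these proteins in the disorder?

Suppose I reported a disease-related deficit and it proved wrong, despite clean blots and even loading. Working backwards, the cold fractionation, linear detection and blinding protect only what happens after the tissue is frozen. Before that, the patients' brains spent about five days at room temperature, against eight hours for the comparison subjects. Pairing by age and sex leaves that fifteenfold difference tied to diagnosis.

How much degradation would it take? A 30% deficit over the extra 112 hours requires a loss of only about 0.3% per hour relative to the loading control, equivalent to a half-life of roughly nine days. Many brain proteins tolerate a day of delay, especially when refrigerated, but five warm days bring extensive autolysis and membrane breakdown. I don't know these proteins' particular decay rates, but a loss of that size is entirely plausible.

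Would the controls reveal it? An abundant, stable loading protein can look normal while the targets disappear, and unchanged GPAA1 would show only that proteins can behave differently. Damaged endoplasmic reticulum could also fractionate abnormally. The matching homogenate result argues against poor recovery as the sole cause, but degradation would lower both measurements. The small p value supports a group difference without identifying its source, and statistical adjustment cannot separate delay from diagnosis if the intervals barely overlap.

I could conclude only that Tmp21 and PGAP1 are lower in these specimens. I could not attribute that to schizophrenia, and postmortem degradation would be my leading explanation. I would obtain patients and comparison subjects matched for interval and storage temperature, preferably with short delays. If that is impossible, I would first hold pieces of comparison cortex at room temperature to total intervals spanning 8 to 120 hours and process them identically, to see whether delay alone reproduces the 30% loss.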